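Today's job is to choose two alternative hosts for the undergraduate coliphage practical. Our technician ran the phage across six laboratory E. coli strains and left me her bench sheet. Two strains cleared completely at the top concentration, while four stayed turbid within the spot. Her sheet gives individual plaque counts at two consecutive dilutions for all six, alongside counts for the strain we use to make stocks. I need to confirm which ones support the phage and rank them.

The word "turbid" makes me check the rest of each row. Turbidity with no plaques at lower doses would be an unresolved result, and I would measure phage increase in liquid culture before rejecting that strain. But there are plaque counts in every row, so all six support replication and the sheet is enough. I will convert the counts to PFU per mL, divide each by the value for our stock strain, and rank the ratios. The two strains with the highest plating efficiencies can go into the practical.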